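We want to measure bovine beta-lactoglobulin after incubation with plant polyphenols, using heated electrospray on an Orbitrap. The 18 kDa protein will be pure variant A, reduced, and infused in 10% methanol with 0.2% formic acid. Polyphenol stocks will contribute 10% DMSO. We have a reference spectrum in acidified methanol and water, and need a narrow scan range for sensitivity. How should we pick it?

Overlapping genetic variants often complicate this protein, but you have only one. What catches my eye is that your reference and your samples have different compositions. Whenever a measurement looks at one slice of a distribution, anything that slides the distribution sideways can pass for a loss of material. Your added solvent could push ions out through the top of a narrow m/z range, leaving you to conclude that the protein sprays poorly.

People often expect DMSO to add charge because it is so involatile. With small heme proteins on a heated Q-TOF, however, 5–15% can remove charge despite acid unfolding, about two to three charges near 15%. The chains probably become more compact. Other labs get mixed results, and for your protein and instrument this is only a suspicion.

To settle it, acquire wide scans without DMSO and at 10%, using the final source settings. Calculate Σ(zI)/ΣI for each, where I is the intensity at charge z. Any shift should show as a change in that average. Set your range around the strongest run of adjacent states in the 10% spectrum.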